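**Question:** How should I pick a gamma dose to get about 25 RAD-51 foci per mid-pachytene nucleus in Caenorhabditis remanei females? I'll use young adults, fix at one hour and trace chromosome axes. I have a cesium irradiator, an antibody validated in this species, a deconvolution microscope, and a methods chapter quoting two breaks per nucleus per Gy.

**Best answer:** Cross-reactivity is the usual worry, but your antibody's validation settles that. I'd look harder at the chapter's figure, because it wasn't measured on what you're measuring. A formula builds in the traits of its home system and projects them onto yours. In colloid work, hard-sphere scaling can badly underestimate how much short polymer clumps coated beads, so every trial tube stays dispersed.

Break yields drawn from mammalian cells and crossover markers could likewise put your whole dose range too low. In C. elegans, one-hour foci can rise by only 0.7 per Gy, about a third of what those yields imply. No one knows why, and not every lab agrees, so for your species this is a suspicion to test.

Use the C. elegans counts, around 12 at 10 Gy and 25 at 30 Gy, to frame a pilot at 0, 10, 20, 30 and 45 Gy. Score at least six gonads each across two replicates, read off your dose, and confirm independently. Check positions too, since in C. elegans they shift by 60 Gy.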